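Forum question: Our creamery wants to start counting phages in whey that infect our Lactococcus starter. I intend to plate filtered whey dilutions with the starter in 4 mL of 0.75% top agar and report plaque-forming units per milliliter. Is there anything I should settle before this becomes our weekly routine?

Best answer: Settle the top layer, because it can change the number you report. With T5-like phages on E. coli in thick layers, 0.5-0.75% agar yields only a quarter to a half of the count obtained in 0.3% agar, and the plaques are much smaller. Dilute agarose is a poor substitute there. At 0.2-0.3%, it loses about a third of the count relative to agar and at least half the plaque width.

Dairy phages in a 4 mL layer might respond differently, so let your own plates decide. Make one dilution series from phage-containing whey. Plate it in triplicate in 0.75% agar, 0.3% agar, 0.2% agar and 0.3% agarose, giving the 0.2% plates extra time to set. Keep the starter, medium, volume and incubation identical.

Look for the highest count and the point where further softening adds nothing, although even that plateau can miss infectious particles. Keep 0.75% if it matches the softer layers and reads easily. Otherwise adopt 0.3% agar, unless another recipe clearly beats it, and use the same one every week.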